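When restoring a fly gene fails to restore a behaviour, it is tempting to conclude that the wrong cells were targeted, particularly if two driver constructs agree. Yet an enhancer fragment carried by both can itself disturb the behaviour, for unknown reasons. A repeat that keeps the vulnerable component also keeps its error.

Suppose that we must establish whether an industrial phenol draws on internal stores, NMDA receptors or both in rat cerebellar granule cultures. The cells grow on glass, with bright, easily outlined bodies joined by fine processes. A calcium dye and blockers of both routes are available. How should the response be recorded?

Reading every treatment in the convenient cell bodies would vary the drug while retaining the viewpoint, just as the geneticist varies the construct while retaining the fragment. The error would favour stores. A somatic rise can be indifferent to MK-801 and eliminated by ryanodine receptor blockade even during substantial NMDA receptor influx, which probably occurs in neurites.

We therefore focus to include the processes and measure somata, neurites and total cellular area separately, verifying that each responds to NMDA. We test several concentrations, since somatic sensitivity to MK-801 may emerge only at higher ones. Each is run unblocked, with 0.5 µM MK-801, with 200 µM ryanodine plus 2.5 µM bastadin 12, and with both treatments. Before accepting a negative, we measure ⁴⁵Ca uptake over ten minutes and ask whether MK-801 removes the increase over matched controls.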